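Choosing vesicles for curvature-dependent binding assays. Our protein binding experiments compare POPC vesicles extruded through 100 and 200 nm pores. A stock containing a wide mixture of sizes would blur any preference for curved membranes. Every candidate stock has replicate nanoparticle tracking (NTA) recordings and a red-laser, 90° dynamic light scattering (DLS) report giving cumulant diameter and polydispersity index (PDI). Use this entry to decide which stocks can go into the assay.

1. Recover each size distribution from the tracks by iterative maximum likelihood. Begin flat, and stop once chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. Direct track sizing tends to exaggerate spread, while an imposed lognormal tends to understate it.
2. Leave the distribution weighted by number. This step matters most. Applying thin-shell intensity weights to match DLS typically puts the relative variance some 40% under the PDI, with no general improvement in the means. A stock with PDI near 0.2 could then pass the usual 0.1 cutoff and blur your binding results.
3. From counts Nᵢ at diameters dᵢ, obtain pᵢ = Nᵢ/ΣNᵢ, m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². Set m against the cumulant diameter and RV against PDI, so that each stock has two independent checks.
4. Prefer stocks whose RV and PDI are both below 0.1 across replicates. Treat a split verdict as unresolved, because differences of up to about 0.05 are ordinary and neither instrument guarantees the true width.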